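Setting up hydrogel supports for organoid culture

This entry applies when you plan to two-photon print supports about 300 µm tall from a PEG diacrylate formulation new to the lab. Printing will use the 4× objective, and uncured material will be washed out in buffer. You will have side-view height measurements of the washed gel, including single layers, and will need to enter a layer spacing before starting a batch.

1. Treat any spacing based on single-layer height as provisional. In LCM-BA740 at 4×, that height can overestimate usable spacing about fivefold, giving short, deformed or missing blocks that extra power cannot rescue. Whether this gel has a similar gap is unknown.
2. On one slide, print 100 × 100 × 300 µm blocks at your provisional spacing and at a half, a fifth and a tenth of it. Use production power and speed, so that the result applies to the batch.
3. Add a single layer at the glass. It helps distinguish spacing failures from exposure or adhesion failures.
4. Wash the slide as you would the supports, because the blocks must survive that same treatment.
5. Record each block's shape from the side and divide its height by 300 µm. Survival alone is insufficient, as a block can be too short or too tall.
6. If the single layer and the tightest block are both gone, correct exposure or adhesion and repeat. Otherwise, run the batch at the widest spacing giving intact blocks with a ratio near one.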